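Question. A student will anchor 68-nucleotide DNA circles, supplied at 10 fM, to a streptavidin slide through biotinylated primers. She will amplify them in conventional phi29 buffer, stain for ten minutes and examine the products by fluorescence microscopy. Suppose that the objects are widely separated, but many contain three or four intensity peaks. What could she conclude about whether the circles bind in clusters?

Model answer. Reading peaks as molecules assumes that a single molecule produces a single maximum. A long, flexible object grown on a support need not do so. If it lies down unevenly, each local accumulation looks like a separate source, and the stretches between them may be invisible.

Here each circle generates one very long strand. On streptavidin glass in conventional buffer, such strands form faint, irregular shapes with several peaks, probably through adhesion to the surface. The supposed images are therefore expected even if every circle binds alone, and cannot establish clustering. Counting peaks would overstate the circles in the visible objects, while the dimmest products would be left out altogether.

She should repeat the experiment with 15% PEG 4000 in the amplification mix, which takes 15 µl of a 50% solution in 50 µl, for two hours at 37 °C. Under those conditions a captured circle gives approximately one round, bright spot, a result that compaction oligonucleotides do not approach. She should also compare total spots with captured circles, estimated by digital PCR as input minus unbound. Isolated single spots at a ratio near one would argue against clustering.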